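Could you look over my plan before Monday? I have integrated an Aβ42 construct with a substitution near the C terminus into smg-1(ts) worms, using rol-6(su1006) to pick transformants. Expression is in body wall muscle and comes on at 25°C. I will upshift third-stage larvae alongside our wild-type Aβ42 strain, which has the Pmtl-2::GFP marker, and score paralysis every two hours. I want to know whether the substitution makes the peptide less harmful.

Change the control before you start. Roller strains take longer to paralyze than intestinal GFP strains expressing an identical construct, so your design could make a neutral substitution look protective. It is tempting to think that rolling would hasten paralysis and make your test conservative, but the bias runs the other way.

Use a wild-type Aβ42 strain carrying rol-6(su1006) in the same smg-1 background. Upshift it with your variant, read each time to 50% paralysis (T50), and report T50(variant) minus T50(Roller reference) for each of at least three runs.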